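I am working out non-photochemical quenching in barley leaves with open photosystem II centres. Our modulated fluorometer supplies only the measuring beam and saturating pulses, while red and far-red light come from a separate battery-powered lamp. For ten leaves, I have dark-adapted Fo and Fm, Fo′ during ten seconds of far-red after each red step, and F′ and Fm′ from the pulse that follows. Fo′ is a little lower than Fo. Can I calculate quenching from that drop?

Yes, you can compare them directly. That comparison becomes misleading when a fluorometer's built-in far-red source raises its measuring-light intensity, which inflates Fo′ and conceals quenching. Your far-red comes from an independent lamp with its own power, so that internal coupling is absent and there is no gain correction to apply.

Proceed with the ordinary calculation. Subtract one constant photosystem I contribution from all of a leaf's readings. If you have not measured it for your detection band, repeat the analysis across a range centred on 30% of Fo. Calculate quenching as (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones.

Some quenching may relax during the ten seconds of reopening, so make use of your paired pulse readings too. For each barley leaf, fit Fm/F′ − 1 against the closed value, keeping points where centres had reopened. The slope should reproduce your open-to-closed ratio. Report both estimates, along with the photosystem I range you assumed.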